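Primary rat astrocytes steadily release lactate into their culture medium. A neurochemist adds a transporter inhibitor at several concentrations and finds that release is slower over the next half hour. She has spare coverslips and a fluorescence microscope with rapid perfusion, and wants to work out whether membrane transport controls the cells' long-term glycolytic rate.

Let G be lactate production and P be permeability. Since each lactate leaves with a proton, efflux is

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

Internal lactate changes at the rate G − J. Halving P initially halves J, so lactate accumulates. If G holds steady, accumulation continues until the bracket doubles and J recovers. An early reading can thus exaggerate inhibition.

Sustained output falls only if G falls. Yet G depends steeply on intracellular pH (pHi), so slight acidification by drug or medium can resemble a transport bottleneck. She therefore needs P, pHi and sustained J separately.

Equilibrating dye-loaded cells with 30 mM lactate makes the bracket approximately zero, giving [lactate]in = 30 mM × 10^(pHi − external pH). Removing external lactate, with inhibitor still present, eliminates the second term:

P = β × (initial dpHi/dt)/([H⁺]in[lactate]in),

where β is intrinsic buffering capacity from stepwise ammonium removal.

She should compare P with post-lag output over roughly 16 hours. Unchanged output indicates compensation, while proportional decline at constant pHi supports export limitation.

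Evidence for compensation is uneven. Pancreatic cancer lines show it, breast cancer and osteosarcoma output can stay reduced, and lactate lowers G in mouse T cells. She should test her astrocytes with added L-lactate as well.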